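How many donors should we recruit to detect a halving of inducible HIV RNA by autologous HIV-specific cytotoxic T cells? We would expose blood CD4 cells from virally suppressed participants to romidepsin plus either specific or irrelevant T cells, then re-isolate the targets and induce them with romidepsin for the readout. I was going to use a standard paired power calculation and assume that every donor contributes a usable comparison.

Your cells meet romidepsin twice. With indolactam, the first exposure alone lowers the second response in roughly half of donors, perhaps through depletion or desensitization. Romidepsin acts differently, so don't borrow that fraction.

Add vehicle and romidepsin-only arms for everyone, starting with a pilot. Estimate the fraction, f, whose irrelevant-T-cell signal is strong and steady enough to reveal a halving. Their comparisons count as the T cells' added effect on inducible RNA, lowered baseline or not, while other donors' nulls are inconclusive. Take n from your paired calculation and recruit n/f donors, rounded up.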